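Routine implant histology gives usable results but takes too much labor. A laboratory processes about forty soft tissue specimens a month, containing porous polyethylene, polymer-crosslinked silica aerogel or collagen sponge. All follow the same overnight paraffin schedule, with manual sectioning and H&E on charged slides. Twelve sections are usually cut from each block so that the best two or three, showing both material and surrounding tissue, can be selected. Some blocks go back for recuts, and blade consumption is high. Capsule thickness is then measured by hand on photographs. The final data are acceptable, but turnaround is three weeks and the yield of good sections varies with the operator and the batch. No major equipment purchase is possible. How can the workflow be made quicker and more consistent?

The biggest saving is probably to stop requiring intact material in every section. Capsule thickness only needs an intact capsule with a clear inner edge, so cut three or four sections and check them unstained before leaving the microtome.

- Separate the schedules. Keep collagen on the current run, and trial longer vacuum wax infiltration for aerogel and polyethylene, trimmed to 3 mm.
- Standardize cutting with chilled blocks, consistent orientation and slow strokes. Face with used blades, and reserve tape transfer for difficult blocks.
- Trial egg albumin-coated slides for the aerogel. The polyurea-crosslinked type readily detaches from charged slides during staining, which may explain some recuts.
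- Measure in QuPath or Fiji, both free, by tracing the capsule and dividing its area by its length.
- Run fixed weekly batches to shorten queues.

Compare about ten blocks with the old method to confirm that measurements agree, and log recuts by material and operator to see what still needs attention.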